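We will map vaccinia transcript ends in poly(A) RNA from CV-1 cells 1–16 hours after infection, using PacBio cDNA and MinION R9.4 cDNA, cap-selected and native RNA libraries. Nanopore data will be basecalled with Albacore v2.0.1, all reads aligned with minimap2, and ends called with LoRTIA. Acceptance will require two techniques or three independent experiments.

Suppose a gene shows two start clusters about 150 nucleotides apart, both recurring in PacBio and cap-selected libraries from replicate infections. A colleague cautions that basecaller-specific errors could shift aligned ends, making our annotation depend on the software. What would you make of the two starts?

The question is whether basecalling could create or merge two clusters this far apart. A basecaller converts nanopore current into sequence, and errors near a read end can cause minimap2 to clip or extend the alignment. That typically moves the apparent end by a few nucleotides, sometimes a few tens. It could matter when choosing between neighbouring initiation bases, but a second discrete cluster would require about 150 nucleotides to be lost consistently from one subset of reads.

Even an unusual error of that kind would be confined to the nanopore libraries. PacBio reads come from fluorescence signals and never pass through Albacore, yet they show the same two clusters. Two unrelated ways of reading sequence would have to fail at the same position. Recovery in the cap-selected libraries also supports both clusters being capped 5′ ends, and their recurrence across infections argues against an accident of one preparation.

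A different basecaller might change the read counts slightly or move the peak within each cluster by a few bases. It would leave the separation and the PacBio evidence intact, so this call does not require basecalling the data again.

Both clusters meet the acceptance rule. Annotate them as two transcript start sites, giving alternative 5′ ends about 150 nucleotides apart, and report the peak position and spread of each.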